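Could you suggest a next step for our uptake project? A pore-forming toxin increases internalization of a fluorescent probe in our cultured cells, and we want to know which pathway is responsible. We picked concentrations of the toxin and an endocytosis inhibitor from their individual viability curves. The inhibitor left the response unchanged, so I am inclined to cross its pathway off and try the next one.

Keep that pathway under consideration. Two agents tolerated separately can injure cells together, which may conceal inhibition. Evidence for this is limited, so test your own cultures.

Run vehicle, inhibitor, toxin and the combination at your current toxin dose and several lower ones. During uptake, count the fraction of cells admitting propidium iodide in each. Judge inhibition only where toxin still stimulates uptake, that fraction stays below about 5%, and the inhibitor adds no damage. If no dose meets those conditions, choose another inhibitor.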